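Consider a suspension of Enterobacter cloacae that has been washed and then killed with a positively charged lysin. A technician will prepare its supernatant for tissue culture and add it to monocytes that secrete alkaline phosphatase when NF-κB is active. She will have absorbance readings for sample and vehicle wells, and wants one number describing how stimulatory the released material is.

Scale the vehicle signal to 1. Let freely dissolved material add d, and let material bound into lysin aggregates add p. If the response is linear and additive, intact supernatant reads U = 1 + d + p.

Routine sterilization through 0.22 µm pores would remove the aggregates, leaving F = 1 + d. When p dominates, F lies near baseline however stimulatory the original was. Hence U is the number she needs, and sterility must come from the killing itself. She should plate 100 µL with the lysin neutralized, require no colonies after at least overnight growth at 37°C, and assay that supernatant unfiltered, checking monocyte viability.

A matched filtrate then supplies p = U − F. Dividing by total activity gives the fraction lost, (U − F) / (U − 1), which is meaningful only when U clearly exceeds 1. Centrifugation may also reduce p, so she should test whole lysate too and prefer it if it reads higher.

Aggregation remains a hypothesis resting on sparse evidence, but her paired readings measure the loss whatever its cause.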